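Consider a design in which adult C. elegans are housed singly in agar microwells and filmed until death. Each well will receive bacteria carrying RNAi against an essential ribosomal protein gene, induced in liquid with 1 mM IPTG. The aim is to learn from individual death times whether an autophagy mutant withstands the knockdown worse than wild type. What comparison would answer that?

Death times reflect normal lifespan and treatment, so divide each genotype's mean on RNAi by its mean on identically induced empty vector. The difference between those ratios measures sensitivity at that dose only: on rrt-1 RNAi, gcn-2 mutants roughly match wild type at 1 mM but die about 10% earlier at 0.25 mM. Your pairing might do likewise, so a tie at 1 mM cannot settle the question. Film both genotypes together at both doses, with about 100 worms per group, and choose 0.25 mM if it repeatedly widens the difference.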